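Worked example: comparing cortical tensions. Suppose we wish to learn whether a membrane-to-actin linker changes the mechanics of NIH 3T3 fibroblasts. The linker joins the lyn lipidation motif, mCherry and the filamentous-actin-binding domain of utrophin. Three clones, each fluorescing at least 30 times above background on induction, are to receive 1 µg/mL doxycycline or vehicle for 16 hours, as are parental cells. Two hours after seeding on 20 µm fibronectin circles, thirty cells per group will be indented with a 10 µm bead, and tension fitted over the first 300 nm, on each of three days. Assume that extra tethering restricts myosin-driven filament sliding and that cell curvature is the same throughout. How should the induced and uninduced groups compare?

The induced cells should have lower cortical tension than their uninduced counterparts in all three clones, while parental cells should show little or no change.

Most cortical tension arises from myosin pulling actin filaments past one another. The lyn motif anchors the linker in the plasma membrane, and the utrophin domain binds actin just beneath it, so induction adds tethers. By our assumption, these restrict sliding, and the cortex generates less contractile stress.

At shallow indentation, the cell behaves roughly like a liquid droplet, and force rises in proportion to depth. The slope depends on tension and on the radii of the bead and cell. Since the geometry is the same throughout, induced cells will give a shallower slope and a lower fitted tension.

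Could doxycycline itself produce the difference? It can affect mitochondrial translation, but 1 µg/mL for 16 hours is a routine exposure that is unlikely to alter contractility appreciably. The parental cells also receive the same treatment, so any such effect would be visible there.

For each clone, we divide induced by uninduced mean tension on each day, treating the three days as the replicates. The size of the drop cannot be calculated from fluorescence and may differ between clones, but we expect ratios below one for the linker clones and close to one for the parental line.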